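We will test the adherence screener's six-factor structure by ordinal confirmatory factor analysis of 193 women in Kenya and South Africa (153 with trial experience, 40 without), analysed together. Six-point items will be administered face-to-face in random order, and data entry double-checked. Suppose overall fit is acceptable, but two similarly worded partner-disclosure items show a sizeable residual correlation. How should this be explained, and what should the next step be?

A residual correlation means that these two items share something beyond what the factors explain, and their common wording and subject are the obvious candidates. A woman's particular circumstances with her partner will influence both answers, whatever her broader standing on the factor.

I would consider whether pooling could produce this, since women without trial experience may read research questions differently. Those 40 women are only about a fifth of the sample, so they would need to differ markedly, and specifically on these two items, to generate a sizeable isolated residual. A general difference in understanding would more likely disturb several research-related items. Refitting in the 153 experienced women is a sufficient practical check, as 40 is too few for a credible separate ordinal model.

The administration could also contribute. Speaking to an interviewer may encourage guarded answers about partners, translation may make similar items nearly identical, and women without partners may give the same default response to both. These are worth a look in the forms and the cross-tabulation, but reticence should also affect other sensitive items, and nothing described suggests default responses. Random ordering makes adjacency an unlikely cause, while double-checked entry makes a copying error unlikely.

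The best explanation is local dependence from overlapping wording and content, which leaves the six-factor structure supported. Refit with that one residual covariance freed, report it as a post hoc change alongside the original model, and check that the loadings and factor correlations remain stable. Calculate reliability allowing for the covariance, since redundancy inflates it. If the items ask essentially the same thing, keep the clearer one or merge them, guided by brief cognitive interviews and provided the factor retains enough items, then confirm the revised screener in a new sample.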